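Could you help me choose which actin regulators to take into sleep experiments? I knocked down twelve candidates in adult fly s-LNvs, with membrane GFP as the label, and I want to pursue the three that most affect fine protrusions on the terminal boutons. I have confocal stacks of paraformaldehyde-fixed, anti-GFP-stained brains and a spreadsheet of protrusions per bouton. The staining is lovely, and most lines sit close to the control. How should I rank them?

Collect new counts from unfixed brains before ranking anything. Living s-LNv boutons carry numerous thin filopodia that disappear on fixation while the arbor still looks intact. A knockdown that removes them could therefore resemble your control, and you would discard the very gene you want.

1. Match reporter, copy number and temperature across lines, since membrane labels and temperature may affect remodelling.
2. Alternate genotypes within one narrow circadian window over several days, including controls daily.
3. Dissect each brain in physiological saline without tugging its dorsal surface. Use no fixative, detergent or mountant.
4. Settle it on poly-lysine-coated glass, posterior side towards the objective, with spacers under any coverslip.
5. Capture native GFP in fast, low-power, water-immersion stacks. Aim to finish within about 15 minutes of dissection, adjusting that limit after a pilot for beading, swelling or drifting counts.
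6. Count filopodia blind, per bouton and per terminal, and check that counts track neither delay nor brightness.

Rank by difference from control, with confidence intervals and brains as replicates, and then choose your three.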